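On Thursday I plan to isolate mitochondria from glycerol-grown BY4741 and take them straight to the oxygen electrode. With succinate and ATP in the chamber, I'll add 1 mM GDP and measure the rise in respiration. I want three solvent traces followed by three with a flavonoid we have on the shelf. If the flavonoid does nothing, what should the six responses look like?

My instinct says six similar rises, but that is wrong for these mitochondria. GDP should roughly double respiration in the first trace and raise it only about a quarter in the rest. The size of the first response varies widely, but the drop arrives by trace two, and the smaller response can last for hours.

My three controls would therefore average about 50% stimulation, against about 25% with the flavonoid. An inert compound would seem to halve the response. Shuffling the order won't rescue this, because only one condition can have the opening slot.

So I'll begin with an untreated GDP trace in a clean, inhibitor-free chamber and report it on its own. Then I'll repeat solvent traces about 20 minutes apart until two in a row agree, continuing if they are still falling. After that I'll alternate flavonoid and solvent, ending on solvent to confirm that the level held. Every trace gets its time since isolation in my notebook, and only the plateau traces go into the comparison.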